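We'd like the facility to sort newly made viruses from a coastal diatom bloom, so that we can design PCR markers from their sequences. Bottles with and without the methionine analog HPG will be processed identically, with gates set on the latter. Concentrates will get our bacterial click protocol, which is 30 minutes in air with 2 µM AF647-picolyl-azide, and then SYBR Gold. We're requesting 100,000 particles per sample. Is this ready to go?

Chlorophyll overlapping AF647 is the obvious worry in a bloom, but your no-HPG bottles will reveal it when we draw the gates.

What gives us pause is the transfer of a stain from large targets to far smaller ones. Signal shrinks with the amount of material available to label, while the instrument's noise stays the same, so a comfortable separation can vanish.

Your virions will be near our detection limit. With the bacterial protocol, we might have to choose between collecting too few and lowering the gate into unlabeled material. In the second case, you could design markers for viruses that weren't being produced at all.

Please start from a six-hour, oxygen-free reaction, with the dye reduced to 0.1 µM. Despite the extra time, background can fall as the particles brighten, and the DNA still yields viral contigs. Less nonspecific binding is probably involved, but that hasn't been shown.

Bubble every solution with argon, and prepare fresh 250 µL reactions containing the dye, 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM sodium ascorbate and 25 mM aminoguanidine. Leave little headspace, and keep them shut and dark at room temperature. Wash on 100 kDa filters, counterstain and bring them at 4 °C for sorting within 12 hours. As this water is untried, include 30-minute portions of both sample and control. We would switch to the shorter time only if it resolves your population at the same settings.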